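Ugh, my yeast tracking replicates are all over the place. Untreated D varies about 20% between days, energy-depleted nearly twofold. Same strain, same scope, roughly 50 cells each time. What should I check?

The 20% spread in untreated cells is normal. The twofold spread most likely reflects uneven depletion, so I'd check these in order.

Leftover glucose fuels glycolysis, so standardise your washes and harvest OD. If you use azide in glucose medium, always deliver it the same way, since direct addition slows particles more than dosing after a sugar-free wash, possibly through stronger acidification. Medium pH affects cytoplasmic acidification and azide uptake, so buffer it and measure it daily. Mobility can also keep falling after treatment, so image in a fixed window, say 30 to 40 minutes, at constant temperature.

To tell these apart, split one culture and compare your usual preparation with extra washes, a pH one unit lower and 15 minutes more treatment. Whichever shifts D most needs the tightest control.

If none does, track fixed cells, since your slow particles may be near the noise floor. In that case, use longer lags and fit the MSD with an offset.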